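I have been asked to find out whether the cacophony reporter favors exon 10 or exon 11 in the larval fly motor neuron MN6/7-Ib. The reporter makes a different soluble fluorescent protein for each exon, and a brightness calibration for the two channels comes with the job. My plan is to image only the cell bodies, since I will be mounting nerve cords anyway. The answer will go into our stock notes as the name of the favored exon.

Do I need the terminals too? With this reporter, the dominant exon leads by more in motor terminals than in cell bodies. That would matter if I were comparing ratios taken from different compartments, or averaging them together. But I only have to name the winner, and the same exon wins at both ends of this neuron. Terminal images would change the margin without changing my answer. I will image identified cell bodies at unsaturated settings, apply the brightness calibration, and record the exon with the larger signal.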